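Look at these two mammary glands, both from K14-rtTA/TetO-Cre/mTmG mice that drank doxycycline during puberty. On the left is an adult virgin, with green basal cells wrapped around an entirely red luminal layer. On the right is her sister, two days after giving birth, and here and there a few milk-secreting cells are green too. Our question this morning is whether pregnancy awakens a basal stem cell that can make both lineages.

Your first instinct is probably to count each green patch as a basal cell's offspring. But this driver can switch on in luminal cells during pregnancy without any doxycycline, however clean the virgin looks. So raise sisters with the same transgenes on plain water, and collect them at matching parity, two days after birth. Count luminal clones per unit of epithelium, mouse by mouse, and subtract their average from the treated average. Measure this yourselves, because the published evidence is slight. Unless you find an excess, read those patches as probable leak, with no implication of basal ancestry.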